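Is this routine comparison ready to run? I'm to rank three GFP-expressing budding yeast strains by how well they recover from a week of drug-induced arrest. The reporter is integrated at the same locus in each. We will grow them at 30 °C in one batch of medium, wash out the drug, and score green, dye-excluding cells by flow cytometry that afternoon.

Plasmid loss would be most people's concern, but these reporters are integrated.

The score, though, is taken well short of the outcome we care about. Clearing a low hurdle leaves the higher ones untested, which flatters recovery. Fly larvae with weakened hormone synthesis can manage one extra moult on cholesterol, probably through leftover enzyme activity, and then stall. Likewise, my yeast need only hold their protein and keep dye out. I might crown a strain that never buds again.

I don't know that yeast will do this. Drug-exposed quiescent Leishmania can stay green and unstained yet mostly fail to regrow, even reversing the ranking of lines, and nobody knows why. So the plan needs an addition. I'll keep independent washed cultures of every strain on this schedule, beside untreated controls, and rank by the fraction regrown by a fixed day, with binomial intervals. I'll passage the positives and keep watching the negatives.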